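Dear student,

A quick look at rat brain sections might persuade you that the vessels best covered by astrocytes have lost their collagen IV. Yet the wrapping may simply keep antibody away. If you outline vessels with that stain, you discard the best-covered ones and underestimate coverage.

Kidney stones offer a companion case. A stone with few living microbes can culture negative after a little hand grinding, probably because they never leave the fragments, while bead beating can yield growth. One concerns getting in and the other getting out, but in both the least accessible material seems to be what goes missing.

Now for your proposal.

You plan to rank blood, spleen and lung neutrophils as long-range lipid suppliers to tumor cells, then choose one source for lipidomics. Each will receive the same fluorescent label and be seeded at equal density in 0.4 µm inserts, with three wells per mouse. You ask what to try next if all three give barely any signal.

Before adding more donors, consider that everything you score has first been sieved. Such a measurement reports what passes, and penalizes most the samples whose output passes least. Large vesicles and droplets may stay in your inserts like microbes in a stone. You could abandon three good donors, or rank the best one last if it favors large carriers.

Fortunately, your barrier is removable. Inserts can miss transfer that conditioned medium detects, so pair them for every source from the outset. Culture equal numbers of washed donors for 24 hours and pellet them at 300 × g for five minutes. Keep the medium with its floating lipid, and test it fresh, both unfiltered and after 0.4 µm filtration. Rank on the unfiltered signal. Where filtration lowers it, suspect large carriers, and filter albumin-bound probe alone to check for simple sticking to the membrane.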